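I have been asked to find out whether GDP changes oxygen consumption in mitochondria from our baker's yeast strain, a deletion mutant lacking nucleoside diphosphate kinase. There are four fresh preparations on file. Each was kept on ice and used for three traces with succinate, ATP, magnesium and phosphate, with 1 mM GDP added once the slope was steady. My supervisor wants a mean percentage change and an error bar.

Can I pool each day's traces? With fresh wild-type mitochondria I would report the first separately and confirm a plateau, because GDP can more than double respiration once, then add only about a quarter in later aliquots. But that stimulation needs the kinase to make ADP from ATP and GDP, and this strain has none. Ordinary averaging is right here. I will calculate each trace's percentage change from its own baseline, average all three within each preparation, and report the mean and standard error across the four preparations. A slight decrease would be unsurprising.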